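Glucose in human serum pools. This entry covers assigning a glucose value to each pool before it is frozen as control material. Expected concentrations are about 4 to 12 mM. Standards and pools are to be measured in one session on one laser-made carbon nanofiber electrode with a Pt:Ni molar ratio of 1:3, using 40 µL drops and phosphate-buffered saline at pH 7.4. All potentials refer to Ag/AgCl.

Follow every scan with 60 s at −0.2 V before changing the drop. With the measurement pulse alone, repeated use lowers the oxidation current, so late samples can be assigned too little glucose. This loss occurs at 10 mM, and its size may differ at lower concentrations.

1. Condition a new electrode with five cycles, using fresh buffer for each. This reduces background and brings out the nickel peaks.
2. Mix one volume of serum with four of buffer. Recovery is then nearly complete. Neat serum reads about fivefold low, even with a stronger pulse.
3. Add a drop and apply −0.9 V for 20 s without stirring. Platinum makes the local hydroxide that oxidized nickel needs to oxidize glucose.
4. Immediately scan from 0 to +0.8 V and back, starting with a rate of 50 mV/s.
5. Hold at −0.2 V for 60 s in that same drop. This is the step that keeps the electrode usable, and 0 or +0.2 V does the job less well. Release of gluconate from nickel is one possible reason, though a reset of the oxide or local pH could also explain it.
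6. Replace the drop before the next pulse. Repeat steps 3 to 6 for all standards and pools, so that they receive equal treatment.
7. Calculate R = |anodic current near +0.7 V / cathodic current near +0.5 V|. R is linear to about 4 mM and detects down to about 0.3 mM, which suits the diluted pools. Anodic current alone is linear only to about 0.5 mM.
8. Record both raw currents, because R can stay steady as they shrink.
9. Include urate, ascorbate and sodium chloride controls. Expect only slight interference with this full procedure.
10. Read R against buffer standards from the same electrode, multiply by five, and assign that value to the pool.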